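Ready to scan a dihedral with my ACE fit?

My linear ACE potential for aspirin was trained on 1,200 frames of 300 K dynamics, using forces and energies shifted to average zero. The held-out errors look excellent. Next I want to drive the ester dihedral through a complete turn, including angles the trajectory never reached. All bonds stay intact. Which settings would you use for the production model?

Refit with the one-body terms pinned to isolated-atom energies. Compute these at your training level of theory, in each atom's ground spin state, and subtract their sum from every frame's raw energy. Train on those binding energies plus forces, without recentering or a free constant.

Your present shift implies that assembling aspirin releases no energy. Even with intact bonds, such a fit can plunge where an unseen barrier belongs. Held-out errors hide this and tend to favor centering slightly. Direct evidence is sparse, so confirm several new angles with your reference method.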